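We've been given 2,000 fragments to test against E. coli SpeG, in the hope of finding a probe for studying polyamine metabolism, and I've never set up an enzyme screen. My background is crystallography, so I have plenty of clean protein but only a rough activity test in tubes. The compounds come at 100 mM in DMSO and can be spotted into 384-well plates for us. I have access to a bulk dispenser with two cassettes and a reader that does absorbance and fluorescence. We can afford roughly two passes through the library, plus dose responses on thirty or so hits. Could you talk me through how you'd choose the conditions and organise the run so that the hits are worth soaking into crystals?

I'd screen twice at 500 µM (0.5% DMSO), detecting CoA with DTNB.

1. Try 40 µL reactions in thiol-free 50 mM HEPES, pH 7.5, with 0.01% Triton against aggregation. Dilute and preincubate the enzyme with polyamine, which can greatly raise turnover and lower half-saturation. This isn't certain for E. coli SpeG, so compare with plain buffer. Then set both substrates near their measured half-saturation, counting carryover, and enzyme for under 20% conversion.
2. Pilot with 32 DMSO and 32 no-enzyme controls per plate, aiming for Z′ above 0.5. If signal is weak, use fluorescent CPM.
3. Dispense enzyme with its polyamine, wait 15 minutes, then add acetyl-CoA with the second cassette. Wash the first thoroughly and dispense DTNB in guanidine to stop, reading 412 nm before and afterwards to subtract compound colour.
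4. Counterscreen repeat hits against CoA without enzyme to exclude interference.
5. Titrate thirty to 2 mM at matched DMSO, prioritising those confirmed by NMR or thermal shift for soaking at 10 to 20 mM.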